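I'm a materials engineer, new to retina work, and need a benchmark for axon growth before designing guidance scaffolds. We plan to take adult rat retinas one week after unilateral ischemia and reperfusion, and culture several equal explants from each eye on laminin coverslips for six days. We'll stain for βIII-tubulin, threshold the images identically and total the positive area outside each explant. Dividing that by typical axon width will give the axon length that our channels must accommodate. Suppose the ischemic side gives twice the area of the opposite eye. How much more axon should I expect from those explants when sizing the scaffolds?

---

The straightforward expectation is that twice the stained area means twice the axon length. Ischemia kills retinal ganglion cells, but prior injury can also prime the survivors to grow, so a real increase is possible. Equal explants, a paired eye and identical thresholds reduce sampling and imaging differences. The conversion, however, also requires that the stained material be axon and that each unit of length cover the same area on both sides.

Could area double with no extra axon? Retinal axons commonly grow in bundles, and individual fibers are often near or below the optical resolution limit. Several bundled axons can occupy little more image width than one, so looser bundling alone could raise the area considerably. This is a real source of error, although it is unclear in which direction ischemia would change it.

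A second mechanism has a clearer direction. A week after ischemia, the retina contains reactive glia and other activated cells that may migrate more readily onto laminin. Although βIII-tubulin is treated as a neuronal marker, some non-neuronal cells express it in culture or after injury, including pigment epithelial cells if any are carried over. One flattened cell can cover as much area as hundreds of micrometers of axon. Thresholding would count it, and dividing by axon width would turn it into fictitious length. The opposite eye would not cancel a contribution driven by the injury. Given the expected loss of ganglion cells, this explanation is a serious rival to doubled growth.

No particular increase should be assumed from that result, and the ischemic explants could have the same amount of axon or less. It is quite certain that area alone cannot decide, though the dominant error is uncertain. Size the channels from traced fiber reach and bundle widths, using a neurofilament and nuclear co-stain to separate axons from migrating cells.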